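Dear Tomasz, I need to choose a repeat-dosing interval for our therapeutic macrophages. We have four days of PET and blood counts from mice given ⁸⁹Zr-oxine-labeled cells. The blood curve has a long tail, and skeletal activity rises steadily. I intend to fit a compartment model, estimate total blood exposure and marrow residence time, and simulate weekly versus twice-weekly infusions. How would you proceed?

Collect cleaner curves before fitting. Your model would treat ⁸⁹Zr shed by dying macrophages as cells, possibly inflating exposure severalfold and suggesting too long an interval. Extra controls cannot clean those curves. Run a cohort on deferoxamine, 50 mg/kg intramuscularly, from 30 minutes before infusion and three times daily until imaging finishes. (A ⁶⁸Ga study would call for deferiprone.) This largely eliminates shed metal, seemingly without unloading live cells. Validation is sparse, so check blood against donor-specific qPCR, using %ID/g = 100 × cells per gram ÷ cells injected. Fit once the areas under both curves roughly agree.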